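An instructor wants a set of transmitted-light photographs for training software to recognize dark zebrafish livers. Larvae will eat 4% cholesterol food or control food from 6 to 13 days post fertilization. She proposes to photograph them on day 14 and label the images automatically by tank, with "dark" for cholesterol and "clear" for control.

1. How accurate will her labels be? Roughly a quarter to a third of the images labeled "dark" will show clear livers, even if the larvae have fasted for 24 hours.

2. Which schedule makes diet a better guide to appearance? A 48-hour fast ending on day 15 leaves nearly all cholesterol-fed livers dark and control livers clear.

3. What should she do? She should withhold food from both groups for two days after the final day 13 meal, photograph them at fixed camera settings, and correct the few remaining mismatches by eye.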